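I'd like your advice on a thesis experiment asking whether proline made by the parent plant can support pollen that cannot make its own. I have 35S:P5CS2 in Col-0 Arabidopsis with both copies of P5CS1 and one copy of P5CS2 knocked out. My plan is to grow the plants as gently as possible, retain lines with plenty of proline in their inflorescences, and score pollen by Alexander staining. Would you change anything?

The 35S promoter in that background stands out, because it leaves inflorescence proline low under normal watering. Your selection would discard usable lines. Keep them, and give 100 mM NaCl twice a week from first flowering until you finish, which restores floral proline to near unstressed wild-type levels. Treat wild type and untransformed mutants identically to account for salt's own effects.

About half the pollen will still be defective, with no evident worsening, but an overall floral shortage will no longer explain that. Do your staining on the salt-watered plants.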